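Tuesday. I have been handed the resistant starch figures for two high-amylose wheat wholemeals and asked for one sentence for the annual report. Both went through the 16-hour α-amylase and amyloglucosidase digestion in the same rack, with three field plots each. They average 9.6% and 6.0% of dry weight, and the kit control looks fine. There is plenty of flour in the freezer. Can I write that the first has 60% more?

These numbers are whatever starch one lot of pancreatic α-amylase left undigested. Another lot could halve or double a wholemeal reading while controls and purified starch barely moved. Flours shift unequally, so sharing a rack doesn't protect my ratio. How often this happens is unknown, so I need to check.

I'll record our lot, then rerun all six samples with it and a second lot, changing nothing else. I'll calculate the ratio within each lot. If they disagree, I'll report both and claim only what both support.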